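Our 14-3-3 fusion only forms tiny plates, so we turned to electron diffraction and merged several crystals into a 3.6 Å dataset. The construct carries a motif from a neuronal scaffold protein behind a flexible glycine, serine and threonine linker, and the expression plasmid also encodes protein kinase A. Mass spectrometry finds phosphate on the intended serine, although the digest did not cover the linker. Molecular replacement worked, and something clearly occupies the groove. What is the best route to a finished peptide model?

Work outward from the folded protein. Your spectrum shows that the intended serine is modified, but it cannot show that it is bound. The kinase may also modify a linker residue with arginines just downstream, and that segment can apparently bind backwards. A borrowed peptide model would hide this with electrons as readily as with X-rays.

Mark every serine and threonine in the tail, noting arginines two or three positions to either side. Calculate a map without peptide and generate symmetry mates. From each nearby conserved C-terminal tryptophan, measure to the bound residue, alpha carbon to alpha carbon. Reject pairings where the distance exceeds about 3.5 Å times their separation in residues.

A short distance still allows a looping tether, so trace the connection and count its residues. A continuous route too short for the intended site favors the linker. In each groove, refine surviving candidates identically in both directions and compare omit maps, connectivity and geometry.

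Reversed binding is poorly documented, so check by remaking the linker from glycine and alanine and comparing maps. Until one model wins, build only backbone and phosphate and call the assignment ambiguous.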